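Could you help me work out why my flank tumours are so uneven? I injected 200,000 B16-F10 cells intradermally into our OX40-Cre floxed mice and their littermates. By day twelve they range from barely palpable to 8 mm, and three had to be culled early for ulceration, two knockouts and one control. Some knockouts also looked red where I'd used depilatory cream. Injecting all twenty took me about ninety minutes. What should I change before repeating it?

My best bet is uneven delivery, because B16 cells settle, clump and deteriorate over ninety minutes. Plot tumour size against injection order: smaller tumours late in the session suggest deterioration, while random scatter fits poor mixing or variable depth.

- Harvest cells at 50 to 80% confluence, strain them and keep them on ice in PBS or HBSS. Prepare batches you can inject within thirty minutes, mix before loading each syringe, and check that leftover viability exceeds 90%.
- Under anaesthesia, inject 30 to 50 µl slowly through a 29 or 30G needle, pausing before withdrawal. Record leaks and missing blebs, and alternate genotypes with the injector blinded.
- Intradermal B16 ulcerates readily. Unless you need the dermal site, use 100,000 to 200,000 cells subcutaneously in 100 µl. Otherwise, try 50,000 to 100,000 intradermally, and check daily once tumours are palpable.
- Replace the cream with clipping two days beforehand, since irritation can alter growth and ulceration.

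Two ulcerated knockouts versus one control says nothing about genotype, but the redness deserves a check. Besides activated T cells and Tregs, the OX40-Cre knock-in recombines extensively in epidermis and hair follicles, so your knockouts may have more reactive skin, which littermates cannot control for. Floxed alleles differ in sensitivity, so test sorted keratinocytes for deletion before repeating, and examine tumour-free skin histologically. If the gene is deleted there, compare knockout and control marrow in irradiated Cre-negative hosts, eight to twelve weeks after transplant, before crediting a tumour difference to T cells.

Pilot the revised method in about five controls before committing more knockouts.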